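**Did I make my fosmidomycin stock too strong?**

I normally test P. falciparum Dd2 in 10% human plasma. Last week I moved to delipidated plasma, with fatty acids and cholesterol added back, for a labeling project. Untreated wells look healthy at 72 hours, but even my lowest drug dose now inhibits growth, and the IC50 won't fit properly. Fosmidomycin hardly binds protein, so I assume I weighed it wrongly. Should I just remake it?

**Best answer**

Your stock may be fine. Expect delipidation to cut the IC50 to about a third. Even 10% plasma provides lipid, probably geranylgeraniol, that parasites salvage to keep prenylating proteins under fosmidomycin. Your supplements can't replace it, and untreated parasites don't miss it.

The size of that drop isn't widely confirmed, so test it with your present stock:

1. Divide each donor's plasma and delipidate half. Dialyze out the solvent, then give that medium 30 µM palmitate, 30 µM oleate and 6 µM cholesterol.
2. Recenter on your old IC50 divided by three, with four twofold steps each way. Widen until you see both plateaus.
3. Run both halves together, and take the geometric mean of the donors' whole/delipidated IC50 ratios.
4. Confirm rescue with 5 µM geranylgeraniol, using higher drug doses.

If you can borrow a prenol kinase knockout, dose it much lower. It should show no rescue and barely shift. If it shifts like its parent, suspect leftover solvent.

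Don't call your new medium prenol-free, though. Some salvage persists there, as it does in lipid-rich albumin.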